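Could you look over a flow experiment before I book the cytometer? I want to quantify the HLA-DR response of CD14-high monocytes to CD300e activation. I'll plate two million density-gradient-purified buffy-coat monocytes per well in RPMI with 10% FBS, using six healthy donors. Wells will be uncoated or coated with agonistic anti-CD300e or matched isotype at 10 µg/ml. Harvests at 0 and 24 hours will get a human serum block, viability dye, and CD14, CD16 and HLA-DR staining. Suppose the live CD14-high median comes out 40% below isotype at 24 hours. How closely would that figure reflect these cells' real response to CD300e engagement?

The isotype wells are the right comparison, since they share the coated surface, Fc receptor engagement and 24 hours of culture, all of which can move HLA-DR. Your serum block and viability dye deal with the main staining artefacts.

Gradient purification will leave some lymphocytes, so I considered whether they could produce the drop. They won't be counted to any meaningful extent, because they fall outside a CD14-high singlet gate. An indirect effect is also unlikely. Each donor's wells start with the same lymphocytes, and CD300e is essentially myeloid, so the antibody gives them no direct stimulus. Their most obvious influence, interferon-γ released in activated wells, would raise HLA-DR anyway.

Calculate the anti-CD300e to isotype ratio within each donor and report its confidence interval, using the time-zero samples to distinguish an actual loss from a blunted rise. If the donors broadly agree, your figure should closely reflect a real response of about 40% less surface HLA-DR on these cells. Go ahead and book the cytometer.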